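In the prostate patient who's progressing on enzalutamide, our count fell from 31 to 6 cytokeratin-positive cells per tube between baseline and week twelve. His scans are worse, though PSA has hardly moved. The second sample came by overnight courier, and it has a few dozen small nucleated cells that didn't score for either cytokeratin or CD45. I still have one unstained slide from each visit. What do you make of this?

I wouldn't read this as a response. With worsening scans and flat PSA on enzalutamide, my main concern is a shift to AR-independent, possibly neuroendocrine disease, whose cells can be small and keratin-low. However, overnight shipping could both lower the count and leave degraded leukocytes that have lost CD45, so those cells aren't yet evidence of tumour.

First check the tube type and delay for both visits, and review the existing images. Weak CD45 on neighbouring leukocytes and smudged or fragmented nuclei favour damage. Intact cells with scant cytoplasm, moulding or dot-like keratin favour small cell change. See whether baseline had them too.

Save the two slides until you've tested a panel on controls, such as NCI-H660, LNCaP and donor blood held overnight. Direct conjugates can miss scarce keratin, so try unlabelled IgG1 keratin primaries with a bright anti-mouse IgG1 secondary, though this won't reveal cells that have none. The other antibodies must then be of another subclass or species, such as IgG2a clone 5B1 for CD45, or they'll appear as keratin. Then stain both slides together for keratin, synaptophysin and pooled CD45/CD66b, with DAPI, adding AR if you have a channel. CD56 alone would mislead because NK cells carry it. Negative synaptophysin won't exclude tumour, so record coordinates for subsequent FISH or single-cell copy number analysis. Ask for a fresh draw processed the same day, too.

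Tell his oncologist now that the fall is unreliable, and report the double-negative cells separately as unclassified. The mismatch between scans and PSA already justifies considering biopsy of a growing lesion, which is the best way to settle it.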